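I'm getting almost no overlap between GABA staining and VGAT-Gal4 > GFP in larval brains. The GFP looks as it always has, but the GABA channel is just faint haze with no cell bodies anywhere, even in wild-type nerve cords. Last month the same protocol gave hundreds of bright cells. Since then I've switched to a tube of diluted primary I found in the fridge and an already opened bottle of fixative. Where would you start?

I'd start with the fixative. Most GABA antibodies are raised against GABA coupled to a carrier with glutaraldehyde, and many need some glutaraldehyde in the fix. GABA is also small enough to wash out unless it's crosslinked quickly, so an old or different fixative can lose it while GFP survives. Check whether last month's bottle contained glutaraldehyde and whether this one does.

The primary is a close second. Diluted antibody can deteriorate within weeks in the fridge, and you don't know this tube's age, concentration or previous use. Make a new dilution from the stock that worked. Since wild-type cords fail too, there's no reason to suspect your driver.

You can separate the two in one run. Fix wild-type brains in either fresh or suspect fixative, then split each batch between fresh primary and the fridge tube, with about five brains per combination. Include a no-primary control and image everything at last month's settings. Whichever reagent the failure follows is your culprit, and if only the fully fresh combination works, discard both.

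Match last month's recipe exactly. If that's uncertain, try fresh 4% formaldehyde in PBS for 20 to 30 minutes at room temperature, with and without 0.1% glutaraldehyde. Get brains into fix within a few minutes of dissection. Glutaraldehyde adds autofluorescence, so a far-red secondary helps, as does a ten-minute quench in fresh 0.1% sodium borohydride.

If fresh reagents also fail, test the secondary with a reliable primary from the same host species, check that your buffers contain Triton, and then try a new vial of anti-GABA. Gad1 in situ hybridisation is a good fallback for validating the driver. Once the signal returns, score overlap in cell bodies in single optical sections, because projections create false matches.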